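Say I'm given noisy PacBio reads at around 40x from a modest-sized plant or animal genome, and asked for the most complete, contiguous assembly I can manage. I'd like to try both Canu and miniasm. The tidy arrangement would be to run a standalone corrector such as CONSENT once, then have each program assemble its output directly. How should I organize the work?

I need a separate correction decision for each assembler. Using CONSENT instead of Canu's built-in step divides NGA50 by more than ten on simulated C. elegans and real Arabidopsis reads, and removes about a third of the Arabidopsis assembly. So Canu gets raw reads and corrects them itself, which stays my default even with correctors not shown to do harm. Miniasm can also fragment after correction, so I'll run it both on corrected reads and on raw reads with later polishing. I'll keep whichever full-length result best combines contiguity and base accuracy.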